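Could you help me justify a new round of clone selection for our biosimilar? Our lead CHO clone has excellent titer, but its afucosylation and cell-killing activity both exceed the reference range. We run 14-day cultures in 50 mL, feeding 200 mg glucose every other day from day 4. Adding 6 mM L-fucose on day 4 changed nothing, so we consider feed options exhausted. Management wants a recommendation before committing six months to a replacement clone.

A glycan response to a sugar depends on how that sugar was fed. Fucose can do nothing as a bolus over full glucose yet work when it takes the place of a sizable part of the feed. Your clone may still be usable, so run this experiment first.

1. Set the replaced fraction, f, to 0, 0.08, 0.17, 0.33 and 0.67 by mass, with replicates.
2. At every feed from day 4, give f × 200 mg fucose and (1 − f) × 200 mg glucose. Divide by stock concentrations for volumes. With 100 mg/mL fucose and 400 mg/mL glucose, f = 0.33 requires 0.66 mL and 0.335 mL respectively.
3. Add cultures receiving those fucose doses on the same days with all 200 mg of glucose. Existing evidence doesn't separate the sugar ratio from dose and timing, and these will show whether cutting glucose matters.
4. Follow residual glucose, viability and osmolality. Fucose supplies little energy. If glucose is exhausted, lower f, because routine rescue additions change the mixture under test.
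5. At harvest, calculate complex afucosylation as total afucosylated minus high-mannose glycans, and only then normalize to controls. Fucose can reduce both groups.
6. Select the smallest fraction that brings you into range at acceptable titer. Expect it near the middle of the series, as the high end can sacrifice roughly 20% of titer without added benefit.
7. Confirm with your production clone in pH-controlled bioreactors, where the shift can be considerably larger and could overshoot. Repeat the cell-killing assay on that material.

Not every lab sees a benefit, and cell lines differ, so let these runs decide. Tell management that fucose was inactive as a single bolus and that the clone decision awaits a retest. If no fraction reaches the target at tolerable titer, your case for new clones will be much stronger.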